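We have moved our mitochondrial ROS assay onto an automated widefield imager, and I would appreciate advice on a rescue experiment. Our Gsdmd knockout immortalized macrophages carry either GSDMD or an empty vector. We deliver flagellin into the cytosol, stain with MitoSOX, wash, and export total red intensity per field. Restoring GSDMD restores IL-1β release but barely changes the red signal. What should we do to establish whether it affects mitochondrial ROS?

Restoring GSDMD also restores pyroptosis, and a field total depends on how many cells remain. Half the cells at twice the intensity give an unchanged sum. Analyzing only viability-dye-negative cells won't solve this, because it removes those with active pores. Use glycine to stop the cells breaking apart while leaving those pores functional.

1. Seed both lines for mock and flagellin treatment, and duplicate the whole layout with 5 mM glycine. Include cell-free wells and wells for total lysis.
2. Apply glycine one hour before delivery, and maintain it in all solutions until the last image is taken.
3. Establish that lysis is matched before trusting any images. Assay supernatant collected before staining, using percent LDH release = 100 × (sample − unstimulated)/(fully lysed − unstimulated). With glycine, the rescued line should release about as little as the vector line. A SYTOX channel cannot show this, as protected cells still admit the dye.
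4. Begin with a six-hour endpoint, moving earlier or delivering less flagellin if LDH remains uneven.
5. Incubate with 2 µM MitoSOX for 30 minutes at 37°C. Wash carefully and acquire in imaging buffer, with fixed exposure and filters suited to 510/580 nm.
6. Remove background, average fields within wells, and divide by mock values for the same line and glycine treatment. Test the line-by-glycine interaction by two-way ANOVA, using independent experiments as replicates.
7. Use the images to compare cell numbers and look for nuclear MitoSOX, which can inflate field totals. Apoptosis and detachment can still remove cells. Also confirm that glycine does not shift resting intensity and that a one-hour pretreatment with 20 µM MitoTEMPO lowers the response.

A higher rescued-line signal revealed by glycine supports a GSDMD effect previously offset by rupture. It leaves open whether mitochondria are damaged directly or through plasma membrane pores. No difference despite equal LDH counts against a large effect at that endpoint. This approach is not widely tested, so your LDH results must establish that it works with flagellin delivery.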